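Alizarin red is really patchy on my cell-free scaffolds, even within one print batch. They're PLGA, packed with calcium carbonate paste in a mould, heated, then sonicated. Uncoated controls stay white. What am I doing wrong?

Most likely the coating itself is patchy, because the paste isn't touching the polymer everywhere during heating. Your white controls show that the dye isn't sticking to bare PLGA, though staining can also create patches. To find out which, cut open an unstained, coated scaffold and examine it under a stereomicroscope, or by SEM if available. Glossy bare areas among matt white ones mean a coating problem.

If the gaps are random or mainly central, improve the packing. If water can escape from your mould, check your speed first, since slow pressing probably drains and stiffens the paste before it gets in. Use a snug mould and try 100 to 200 mm/min, straight to a force below that which permanently deforms a spare. Compare cut sections with your usual speed at the same force. Sieve the powder, mix it to a smooth toothpaste consistency, and prewet the scaffolds with a quick dip in 30% ethanol and a water rinse, since PLGA traps air. Weigh out the powder and water, and remix between scaffolds.

If coverage varies with oven position or keeps falling with sonication, the particles aren't anchored well enough. Put a thermocouple in the mould and time the hold from when it reaches temperature, then try 5 and 10 °C hotter, checking that the pores stay open. Sonicate in 30 second bursts in cool water, because a warm bath can approach PLGA's glass transition, around 40 to 50 °C.

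If the unstained coating looks even, suspect the stain. Alizarin red is normally used at pH 4.1 to 4.3, acidic enough to dissolve some of a thin carbonate layer. Use filtered 2% solution, check its pH, and stain prewetted scaffolds for just two to five minutes with gentle rocking. Rinse in deionised water until it runs clear.

For the next run, halve three scaffolds after heating and rinse them gently, then sonicate one half of each and stain everything together. Patches in both halves suggest packing, while patches only after sonication suggest weak bonding. If the stain remains ambiguous, dissolve the coating from unstained pieces in dilute hydrochloric acid and compare their calcium per scaffold mass with a colorimetric assay.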